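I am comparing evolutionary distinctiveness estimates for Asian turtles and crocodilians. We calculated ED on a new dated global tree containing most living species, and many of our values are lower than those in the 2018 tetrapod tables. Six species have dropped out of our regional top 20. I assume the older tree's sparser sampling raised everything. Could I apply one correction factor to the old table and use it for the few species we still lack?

A single factor could spoil good scores while leaving bad ones too high. Missing relatives do raise ED, but the overall effect can be slight. Your old table also contains imputed values for species outside its tree, and those may account for the drop.

Start by splitting the old scores into tree-derived and imputed groups. Plot old values vertically against new ones, and compute each group's median log(old/new), also by family. I would expect roughly zero for the first group and a positive value for the second. However, the hybrid imputation used in 2018 has a mixed record, and the turtle evidence is limited, so let your plot decide. If both groups shift, examine calibrations and sampling.

For the species you still lack, sample placements within their genus or family while keeping your molecular topology fixed. Calculate fair-proportion ED on every complete dated global tree with picante::evol.distinct, take medians, and only then extract the Asian species. Repeat the comparison with these final values, and report how frequently each of the six regains the top 20.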